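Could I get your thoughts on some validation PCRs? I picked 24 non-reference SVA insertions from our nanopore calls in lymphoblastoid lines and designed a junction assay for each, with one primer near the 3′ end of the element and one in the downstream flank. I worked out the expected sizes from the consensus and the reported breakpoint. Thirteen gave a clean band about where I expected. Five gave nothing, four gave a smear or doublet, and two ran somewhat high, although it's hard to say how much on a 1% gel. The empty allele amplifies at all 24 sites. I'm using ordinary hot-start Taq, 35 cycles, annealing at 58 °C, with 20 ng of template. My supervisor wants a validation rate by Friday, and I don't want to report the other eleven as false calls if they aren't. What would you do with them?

I'd report 13 of 24 (54%) confirmed so far and eleven unresolved. The six with products may well be real, because your assay crosses the poly(A) tail. Slippage there causes smears and doublets, while a long tail or 3′ transduction makes the product larger than the consensus predicts. A transduction could also explain the blanks by making the product too long.

Start with the nanopore reads today. Several reads spanning the insertion, with a poly(A) tail and target-site duplication, are strong support. Recalculate each product from the actual insertion, checking primer matches and orientation, since your flank primer must be on the other side for a minus-strand element.

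Order any replacement primers now, then repeat the eleven with 50 ng of template, a two to three minute extension and a 60 to 66 °C annealing gradient. SVA primers bind thousands of sites, so include a non-carrier line. Run a 2% gel for products under 1 kb, and Sanger sequence carrier-specific bands from the flank, expecting the trace to deteriorate in the tail.

For stubborn loci, use both flanking primers with a long-range, GC-tolerant polymerase and 1 M betaine, or try the 5′ junction. Seeing only the empty allele with ordinary Taq is expected in heterozygotes. On Friday, list PCR confirmation and read support separately.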